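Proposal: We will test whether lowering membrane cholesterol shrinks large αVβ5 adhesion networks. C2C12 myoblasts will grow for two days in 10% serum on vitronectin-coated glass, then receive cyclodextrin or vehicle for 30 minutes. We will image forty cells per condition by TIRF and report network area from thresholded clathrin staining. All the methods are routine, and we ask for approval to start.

Review: Two things are accepted here by association: a ligand is expected to supply a structure, and one component is expected to show its extent. Yet a receptor can be engaged long before it forms anything large, and a component can occupy just a corner of the finished assembly. A treatment may then be tested on something other than its intended target.

Both problems apply. Vitronectin yields large networks at about ten days, so the two-day controls will have little to shrink. Clathrin will still supply a measurable signal from pits and any plaques, and a change in those would be reported as a change in networks.

Please revise before starting. Fibrillar collagen I produces networks in serum-grown C2C12 cells within one to three days, although the mechanism is unresolved. Spread cold, neutralized collagen very thinly, leave it on ice for five minutes, and polymerize for 30 minutes at 37 °C in 5% CO₂. Keep it wet until seeding. As the evidence for its speed is unquantified, first compare untreated cells on both coatings at 24, 48 and 72 hours. Define networks as interconnected αV and stonin1 structures without paxillin. They are mostly clathrin-free, so report their total area and their clathrin coverage as separate outcomes.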